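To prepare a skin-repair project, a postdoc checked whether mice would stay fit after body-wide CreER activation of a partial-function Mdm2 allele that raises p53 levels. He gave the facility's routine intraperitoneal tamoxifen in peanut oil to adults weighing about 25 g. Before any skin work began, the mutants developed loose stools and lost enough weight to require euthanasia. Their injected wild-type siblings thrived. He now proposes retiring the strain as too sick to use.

Try the induction subcutaneously before retiring this strain. An oily tamoxifen bolus in the peritoneum may stress the intestine just when rising p53 makes it vulnerable. Thriving siblings offer no reassurance, because they never had the vulnerability. For E3-dead MDM2, moving the same doses beneath the skin can spare the gut without sacrificing recombination. That knowledge rests on few animals and a different allele, and the roles of oil, local drug exposure and absorption speed are unresolved, so he needs his own check.

Once the animal protocol allows it, he should take a small set of mutants and Cre-positive wild-type littermates, all heavier than 20 g. The schedule is 3, 2, 2 and 2 mg on consecutive days. Dividing by a stock strength of 20 mg/mL gives 150, 100, 100 and 100 µL. Each injection belongs at a fresh spot on the back, clear of skin he will study, and should be checked for seepage. He should weigh daily and sample organs five and ten days after starting.

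Survival counts only if the allele switched. He needs allele-specific PCR and evidence of p53 buildup, preferably backed by a Cre reporter. Any available conditional Mdm2 knockouts make a positive control, as they should still lose weight by around the fourth day. Blaming either the route or the strain requires matching dose and recombination between routes.

The E3-dead pattern offers a rough guide to the tissues. Gut and splenic p21 climbs at about day 5 and settles by day 10, p53 stays elevated, and liver and pancreas react afterward. Plasma lipase, ALT and AST will catch damage that the scales miss.

If the project proceeds, it should include females and males, with allowance for male hernias at about two months, tallied separately because they occur regardless of genotype. A final recombination measurement will show whether unswitched cells have replaced mutant ones.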